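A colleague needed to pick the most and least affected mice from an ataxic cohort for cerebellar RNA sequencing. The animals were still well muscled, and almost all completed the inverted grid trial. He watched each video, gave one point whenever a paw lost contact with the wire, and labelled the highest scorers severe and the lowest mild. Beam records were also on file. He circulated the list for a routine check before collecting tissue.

The list needs rescoring before any tissue is taken, because its labels may be reversed. His total includes hindpaws leaving the wire while the forepaws hold, which is typical of capable climbers. A badly coordinated mouse that clings in place would score almost nothing and be sequenced as mild.

A blinded scorer should count hindlimb releases alone, tentatively as a favourable sign. Evident missed grasps and grip losses straight into a fall need a separate tally, and forelimb releases should remain uninterpreted. Since releases may be rare throughout an ataxic cohort, pause number and total immobile time may grade severity better. Pauses often last under 3 s, so he should try a 1 s minimum and fix it on coded examples. He should retain latency and cutoff counts, dividing scores by hanging time where it varies.

These measures have little validation and also reflect fatigue and exploration. He should select animals only after Spearman correlations with the beam records, within the mutant genotype, support each direction. Releases associated with worse crossings or early falls may be real failures.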